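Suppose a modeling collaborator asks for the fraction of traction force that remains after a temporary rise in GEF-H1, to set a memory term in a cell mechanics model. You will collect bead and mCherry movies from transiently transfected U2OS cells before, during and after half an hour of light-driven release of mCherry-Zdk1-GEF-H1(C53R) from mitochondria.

Most people would average the final force across all cells, but GEF-H1 left in the cytosol can masquerade as memory.

1. Start with NTOM20-CCL-moxBFP-CCL-LOV2, because the plain anchor recaptures poorly, at least anecdotally.
2. Film double the cells you need, because only about half will recapture even then.
3. Keep cells whose cytosolic mCherry falls toward baseline in darkness as mitochondrial signal returns, because only their stimulus has ended.
4. Calculate residual force from those cells alone, and send it with the exclusion count so that the modeler knows what it represents.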